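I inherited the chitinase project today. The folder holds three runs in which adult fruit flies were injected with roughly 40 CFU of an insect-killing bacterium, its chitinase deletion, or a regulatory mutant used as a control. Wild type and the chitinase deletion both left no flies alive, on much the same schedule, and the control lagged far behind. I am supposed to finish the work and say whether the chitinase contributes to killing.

I need to bring the dose down until wild type leaves a few flies alive. Forty cells sounds tiny, but it kills everything, so a mildly impaired strain may still have capacity to spare. Even a threefold drop could separate curves that now overlap. The regulatory mutant cannot reassure me, because severe defects can show through saturation, and three agreeing runs could all be saturated.

I will try wild type at 40, 13 and 4 CFU, then adjust toward 90–95% mortality. The comparison will use that dose and triple it, with over 50 flies per group and about four days of scoring to catch late deaths.

Will such small inocula be too erratic? At 13 CFU, Poisson variation is 1/√13, or 28%, and virtually every fly gets cells. I can accept that. At 4 CFU, exp(−4) leaves about 2% uninfected, so survivors there need more caution.

I will plate each suspension to confirm matching doses, use log-rank tests against same-day wild type, and report timing alongside final survival. Any difference needs fresh cultures and, ideally, complementation.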